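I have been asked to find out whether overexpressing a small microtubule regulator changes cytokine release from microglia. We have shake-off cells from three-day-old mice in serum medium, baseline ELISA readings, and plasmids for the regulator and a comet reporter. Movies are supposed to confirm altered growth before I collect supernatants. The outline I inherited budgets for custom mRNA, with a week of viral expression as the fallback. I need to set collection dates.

Accepting that outline would have me buying mRNA I probably don't need, or measuring cytokines from needlessly old cultures. Off-the-shelf AAV-DJ transduces these cells within two days. I'll order single-stranded CBh constructs, add 5 × 10^4 genomes per cell at plating, then film and collect on day two, expecting modest, even expression. Since other groups have had uneven success, I'll first check comets and regulator expression in a pilot. The vector shouldn't raise inflammatory transcripts, but my ELISA depends on that, so I'll compare reporter-only and untreated cells by qPCR.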